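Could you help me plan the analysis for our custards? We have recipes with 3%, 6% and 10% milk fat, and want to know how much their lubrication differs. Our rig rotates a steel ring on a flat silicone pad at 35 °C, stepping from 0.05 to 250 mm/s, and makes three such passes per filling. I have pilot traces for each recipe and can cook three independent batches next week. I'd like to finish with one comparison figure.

The customary approach is to bed in the loaded contact and average the passes that agree, but with custard this risks measuring a damaged emulsion. Sliding seems to turn fat droplets into a persistent lubricating layer. Because recipes differ in how readily this happens, later passes can give low readings and conceal the contrasts you want. Averaging all three carries part of the same bias.

1. Use untouched custard for every filling, with several fillings per batch. Standardize spooning and resting time, disable any pre-rotation, and record three ascending passes.

2. Make your comparison figure from first passes only. This choice matters most. At each speed, average the fillings within each batch, then plot the mean and standard deviation across batches. Process passes two and three individually in the same way for a supporting panel.

3. Read the raw first passes before filtering or cropping. A brief dip may signal droplets merging, so what follows may no longer be intact custard. In spreads this can occur near 0.3–0.5 mm/s, but your ring may behave differently.

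4. Quantify the change for every filling, as its size cannot be assumed. Subtract the third-pass low-speed peak from the first-pass peak and divide by the first-pass peak. Little loss, no narrowing and no dip point to a shear-stable custard.

5. Compare first-pass friction at that peak and at speeds fixed now, such as 5, 50 and 150 mm/s. These lie within the range proposed for eating, where differences may be smaller. Note whether later passes reorder the recipes.

6. Put a stable Newtonian oil through the program on a new pad. If it drifts like the custard, condition and clean pads before filling. Later passes are usable if only the surfaces are changing, or if you want to study the residual film.

7. Image the custard before and after sliding. The mechanism is deduced chiefly from friction curves of model spreads, and any claim about creaminess would need sensory testing.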